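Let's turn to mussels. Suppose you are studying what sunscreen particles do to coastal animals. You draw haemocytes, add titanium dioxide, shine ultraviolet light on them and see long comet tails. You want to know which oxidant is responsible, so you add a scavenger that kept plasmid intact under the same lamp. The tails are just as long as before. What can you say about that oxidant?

Nothing yet, because your scavenger may have made those tails. A cell has membranes, metabolism and nucleases, which give a chemical routes to DNA damage that a plasmid doesn't offer. Carboxy-PTIO, for instance, shields naked DNA from cold plasma, but can push lymphocytes to about sixty percent comet damage unaided, and plasma then adds nothing. The evidence is narrow, and in some other cells and assays it looks harmless or even protective. You have to ask your own haemocytes.

So give them the scavenger with no particles and no lamp. Keep the concentration, agarose, timing and temperature identical, and run solvent, buffer and a positive control alongside. If tails grow, use less or incubate more briefly, and check that plasmid is still protected. Failing that, change scavengers.

Then run an exposure series from zero, three separate times, staying below saturation. Does the curve start high and stay there? That's your reagent. Does it start normally and climb more gently? That's protection, which you confirm with an unrelated scavenger. Only if it tracks the vehicle throughout should you consider uptake, depletion or an irrelevant oxidant.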